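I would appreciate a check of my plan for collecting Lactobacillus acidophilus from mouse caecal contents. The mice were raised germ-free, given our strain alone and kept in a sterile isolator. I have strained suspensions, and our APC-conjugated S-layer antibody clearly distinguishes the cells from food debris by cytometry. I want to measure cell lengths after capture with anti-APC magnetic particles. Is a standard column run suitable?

Yes, it is. Capture from gut contents needs extra care when other bacterial species adhere to the target and follow it into the eluate. A short trypsin treatment after bead binding is useful then. Your animals carry only the strain you gave them, so there are no other species to dislodge, and you can proceed normally.

Allow the antibody 15 minutes at room temperature, then wash the cells at 13,000 × g for 5 minutes. Suspend them in 100 µL PBS supplemented with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Mix in 10 µL of particles and chill at 4 °C for 15 minutes. After another wash, resuspend in separation buffer and pass the sample through a conditioned column in the magnet. Rinse three times, lift the column out and collect the cells in 500 µL buffer.

Check the saved flow-through for escaped APC-positive cells, using a pure culture to place your gate. Then confirm surface staining under the microscope and make your length measurements.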